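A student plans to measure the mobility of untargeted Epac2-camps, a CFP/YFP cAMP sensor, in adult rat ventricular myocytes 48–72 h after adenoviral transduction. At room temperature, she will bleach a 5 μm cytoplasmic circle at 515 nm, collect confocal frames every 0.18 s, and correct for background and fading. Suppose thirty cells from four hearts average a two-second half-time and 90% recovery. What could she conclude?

Let's start with what we are detecting. At 515 nm we excite YFP directly, so changes in cAMP or FRET should barely affect the signal. Recovery means either that unbleached sensor has entered the circle or that darkened YFP has switched back on.

If the sensor were immobile, what would we see? Reversible darkening typically returns a minority of the lost signal, and myocyte autofluorescence is weak beside an adenovirally expressed sensor. We would get a persistent dark spot, so neither plausibly explains 90% recovery.

Could refilling outrun the camera? At 0.18 s per frame, we have about eleven frames before half-recovery. Sampling would become a serious problem at half-times of a few tenths of a second, far below ours. Some exchange during the bleach could broaden the spot, which affects a calculated diffusion coefficient more than the evidence for movement.

She can conclude that the sensor is largely mobile, with about 90% exchanging and a two-second half-time in this geometry at room temperature. Using 0.22 times the radius squared over the half-time, we get an apparent diffusion coefficient of roughly 0.7 μm²/s, probably an underestimate if the spot broadens. This describes the sensor protein's movement, not that of cAMP.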